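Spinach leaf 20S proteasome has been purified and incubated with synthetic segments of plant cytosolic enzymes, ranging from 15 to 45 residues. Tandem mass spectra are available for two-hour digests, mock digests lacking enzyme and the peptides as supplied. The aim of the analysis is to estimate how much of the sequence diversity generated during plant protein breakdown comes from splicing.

Each substrate yields end fragments after one cut and interior fragments after two. The more plentiful end fragments probably supply much of the splicing, so short peptides tend to give higher spliced shares than long ones. A pooled count would therefore overstate splicing in proteins.

**Filtering.** Mock-digest products will be removed. Because that misses impurities cleaved by the enzyme, we will also search the supplied peptides for synthesis errors, chiefly deletions, and eliminate products bearing those junctions. Important identifications will be retested with separately synthesized substrate.

**Estimation.** Products carrying the first or last substrate residue in any part will be classed as terminal, and all others as internal. Uncertain mappings will be flagged. Both spliced fractions will be reported, with the internal fraction serving as our approximation for proteins. Intervals will come from resampling entire substrates.

**Checks.** Working expectations of about one half for terminal products and one eighth for internal products may not transfer to plants. We will examine whether each stays stable across lengths, and report length-specific values otherwise.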